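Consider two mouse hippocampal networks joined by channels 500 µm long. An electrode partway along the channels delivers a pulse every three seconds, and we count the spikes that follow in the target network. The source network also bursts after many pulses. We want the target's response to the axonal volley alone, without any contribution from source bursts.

Spikes travel both ways, so write the response schematically as R = a(D + sU). Here a is axonal excitability, D is the forward volley's effect, s is source synaptic transmission, and U is the source burst's contribution. Isolating D requires s = 0 with a = 1. Source tetrodotoxin probably reaches the channels despite counterflow, pushing a, and therefore R, toward zero. Glutamate antagonists lower only s. Hence apply CPP and CNQX (50 µM each) to the source, keeping the target's fluid 2 mm higher. Validation is sparse, so confirm that source bursts cease and R persists.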